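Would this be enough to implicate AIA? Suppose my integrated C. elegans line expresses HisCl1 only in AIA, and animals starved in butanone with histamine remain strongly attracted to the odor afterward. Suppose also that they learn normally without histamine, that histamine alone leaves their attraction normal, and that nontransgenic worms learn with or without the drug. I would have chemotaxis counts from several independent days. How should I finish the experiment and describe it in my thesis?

The deciding detail is that your specific line would already show a controlled, histamine-dependent learning defect. You can read that in the usual way.

Restricted drivers cause trouble when the animals learn normally and someone concludes that AIA is irrelevant. Short ins-1 and ttx-3 intron 7 HisCl1 lines leave aversive butanone learning intact even though AIA contributes. That situation calls for a broad gcy-28d line and knockdown of the channel in AIA. You would have no negative result to explain, and your expression pattern would already identify the cell.

Finish with the line you have.

1. Document its expression with images for the thesis.
2. Condition animals for 90 minutes without food in 1 mM butanone and 10 mM histamine. Keep the no-odor, no-histamine and nontransgenic groups in each day's run.
3. Wash every group and measure chemotaxis on plates without histamine, so that drug exposure is confined to conditioning.
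4. For each plate, subtract the worms at the control spot from those at butanone, then divide by the total.
5. For each day, genotype and drug condition, subtract the conditioned index from the no-odor index. This gives the amount of learning.
6. Compare histamine's effect on learning between transgenic and nontransgenic animals, using independent days as replicates.

Show the controls beside the main comparison. Normal learning without the drug shows that the transgene alone is not responsible. Normal attraction after histamine alone shows that treated animals can still smell and reach the odor. Normal learning in treated nontransgenic animals ties the defect to the channel.

With the pattern you describe, write that acutely silencing AIA during conditioning impairs aversive butanone learning.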